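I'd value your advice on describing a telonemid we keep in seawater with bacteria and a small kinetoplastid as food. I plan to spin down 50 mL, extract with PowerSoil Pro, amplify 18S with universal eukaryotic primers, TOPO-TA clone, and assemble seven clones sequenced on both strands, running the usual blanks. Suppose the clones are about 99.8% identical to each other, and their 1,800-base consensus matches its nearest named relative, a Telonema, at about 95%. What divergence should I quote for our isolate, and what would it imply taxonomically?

Let's walk the sample through and ask what each step could do to the sequence. The spin collects prey and bacteria along with our telonemid, and may burst some delicate cells. Bead beating shears DNA, and the inhibitor removal and silica column lose some. These steps affect yield, but none rewrites bases, and a full-length product tells us enough intact template survived.

The universal primers can also amplify the kinetoplastid, and the TOPO vector will accept either product. Blanks would not reveal that, because the prey belongs in the culture. However, kinetoplastid 18S is enormously different from telonemid 18S and could not match Telonema at 95% over its full length. A prey chimera would show an abruptly foreign segment and would hardly recur in seven nearly identical clones. A second, unnoticed telonemid would have to supply all seven clones while the one we observe supplied none, which is far-fetched for an established isolate.

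The polymerase does change bases, and cloning preserves each mistake, so reading both strands will not remove them. But our clones differ by 0.2%, or three to four bases, which fits PCR error plus slight variation among gene copies. The consensus removes most of that. Against it we have 5% of 1,800, about 90 differences, roughly 25 times as many.

So we quote about 5% uncorrected 18S divergence from the nearest named Telonema, giving the accession and aligned length, with primer and vector sequence trimmed. That strongly supports a telonemid species distinct from the named ones that have been sequenced, and makes a new genus worth considering. There is no fixed percentage threshold for genera, so we would decide that rank from a full-length phylogeny including environmental sequences, together with morphology and ultrastructure.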